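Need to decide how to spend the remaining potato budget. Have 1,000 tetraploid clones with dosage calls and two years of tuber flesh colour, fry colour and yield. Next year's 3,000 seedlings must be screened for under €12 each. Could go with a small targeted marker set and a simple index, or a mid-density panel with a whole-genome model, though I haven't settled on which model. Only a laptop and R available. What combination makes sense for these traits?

I'd use the mid-density panel with additive GBLUP on dosages, provided the quote is under €12 including DNA extraction. A small marker set handles flesh colour well, but captures only part of fry colour and little of yield.

- Aim for about 2,000 to 4,000 markers that overlap your training data, with roughly 50 to 100 reads per marker if dosage comes from sequencing.
- Build the tetraploid relationship matrix in AGHmatrix and fit it in rrBLUP, using clone means adjusted for year and trial. Your laptop will cope, and fancier models rarely gain much for a polygenic trait like yield.
- For flesh colour, fit the major chromosome 3 locus (CHY2) as a fixed effect. GWASpoly will find your best marker for it.
- If a few regions dominate either colour trait, also try a tuned random forest (ranger) or BayesB (BGLR), which can concentrate on large loci even with 1,000 clones. The gain is uncertain in potato, so switch only if one beats your GBLUP on held-out families. Forest predictions tend to be compressed, so rescale them before indexing.
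- Cull on flesh colour, then rank on an index of fry colour and yield, watching that you don't drift towards late maturity.

Before ordering, thin your existing genotypes to each candidate panel and compare them by leaving out whole families, choosing any trait markers within the training folds. The small set wins if it comes close, or if yield can wait for field trials.

If the panel is too dear, cull visually or with a few KASP markers, then run it on the best 1,500 or so. Include 20 to 30 training clones to confirm that dosage calls agree across platforms.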